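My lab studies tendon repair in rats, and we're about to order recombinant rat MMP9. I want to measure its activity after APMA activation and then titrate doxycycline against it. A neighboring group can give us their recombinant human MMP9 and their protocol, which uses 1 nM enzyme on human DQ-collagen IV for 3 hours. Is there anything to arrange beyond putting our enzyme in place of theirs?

Run the rat enzyme on DQ-gelatin alongside collagen IV before you titrate anything. An active MMP9 can look dead on this collagen: at about 1 nM, the mouse enzyme is expected to give no usable signal where the human one works. Whether rat MMP9 does the same needs checking.

Test activated rat and human enzymes at 1 nM on each DQ substrate at 25 µg/ml, with no-enzyme blanks. Include a rat dose that matches or exceeds the initial human gelatin rate. Follow gelatin for 30 minutes at 485/520 nm, and read collagen at 495/515 nm after 3 hours at 37°C.

If the human control cleaves only gelatin, check the collagen and reader. If the rat enzyme cleaves neither substrate, reactivate or replace it. If it clearly cleaves collagen, titrate there at the dose that worked. If it cleaves only gelatin, count it as active and titrate doxycycline on gelatin, calculating percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)].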